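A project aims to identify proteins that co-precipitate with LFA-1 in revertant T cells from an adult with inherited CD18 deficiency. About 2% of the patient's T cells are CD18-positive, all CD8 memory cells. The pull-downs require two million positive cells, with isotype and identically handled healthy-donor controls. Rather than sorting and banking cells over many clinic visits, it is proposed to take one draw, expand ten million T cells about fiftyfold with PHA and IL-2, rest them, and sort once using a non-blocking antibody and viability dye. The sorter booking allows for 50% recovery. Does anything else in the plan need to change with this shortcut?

Ten million T cells at 2% contain 200,000 revertants. Fiftyfold expansion and 50% recovery would give five million, comfortably above the two million required. That margin disappears if the revertants expand less than twentyfold, which would leave them below 0.8% of the final culture.

Fiftyfold is a reasonable expectation for bulk T cells, where naive and central memory cells supply much of the growth. Applying it to a rare subset assumes that the subset keeps pace. Here the positive cells are all CD8 memory cells, possibly a few clones that have been repeatedly stimulated through years of infections. Such cells can be terminally differentiated, dividing poorly or dying after PHA while their neighbours multiply. Restored LFA-1 could favour them through better adhesion and costimulation, but an advantage in the patient need not persist in a dense culture supplied with mitogen and IL-2. There is therefore a real risk that the culture reaches 500 million cells while containing too few of those wanted.

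The other concerns are reasonably covered. Resting and identically handled donor cells help account for activation effects, the non-blocking antibody limits interference with ligand binding, and the viability dye excludes dead cells. Sorting losses are already budgeted. None of these measures, however, would expose a shrinking positive fraction before the sorting day, when the draw and the booking would both have been spent.

Add one small pilot, using an existing aliquot or a little blood from a routine visit. Take it through the full expansion and rest, counting viable CD18-positive cells at the start and end. If their number rises comfortably more than twentyfold, proceed with the single draw and sort as proposed. If it is borderline or modestly short, increase the starting cell number and sorting time in proportion. If the revertants barely grow or disappear, return to sorting and banking across visits.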